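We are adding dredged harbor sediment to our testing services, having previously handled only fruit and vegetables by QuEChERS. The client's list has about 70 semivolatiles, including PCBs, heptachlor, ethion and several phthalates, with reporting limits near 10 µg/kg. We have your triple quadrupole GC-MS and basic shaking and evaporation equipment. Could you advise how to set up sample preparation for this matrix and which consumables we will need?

We suggest keeping your QuEChERS workflow and adding sulfur removal, since harbor sediment often contains enough to obscure peaks and foul the inlet, even with MS/MS.

Weigh 5 g of homogenized wet sediment, determining moisture separately. Add labeled surrogates, 5 mL water and 10 mL acetonitrile, shake for 10 minutes, add 4 g magnesium sulfate and 1 g sodium chloride, shake again and centrifuge. Clean 6 mL with 900 mg magnesium sulfate, 150 mg PSA and 150 mg C18. Avoid graphitized carbon, which retains planar compounds.

Exchange 5 mL into 1 mL isooctane. Activate coarse copper granules (10–40 mesh) with concentrated hydrochloric acid and rinse three times each with ultrapure water, methanol and dichloromethane. Add them until fresh copper stays bright, then refrigerate overnight, topping up if needed. Avoid fine powder, which can degrade ethion and heptachlor far more than granules do. At 50% moisture, 10 µg/kg dry weight gives about 12 ng/mL, normally well within range.

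Besides the solvents, salts and sorbents, order high-purity copper granules, hydrochloric acid, glass centrifuge tubes with PTFE-lined caps, spare liners, labeled standards and certified reference sediment. Phthalate blanks will probably set your hardest limit, so avoid plastics, bake glassware and screen reagent lots, including the copper.

Validate with matrix-matched calibration, spikes at the reporting limit and the reference sediment, because spikes overstate recovery of aged residues. Granules are unproven in sediment at these levels, so if pesticides run low or sulfur persists, try tetrabutylammonium sulfite (EPA 3660B). If PCBs run low, switch to sonication in acetone/hexane. For very oily samples, add Florisil or outsource gel permeation cleanup.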